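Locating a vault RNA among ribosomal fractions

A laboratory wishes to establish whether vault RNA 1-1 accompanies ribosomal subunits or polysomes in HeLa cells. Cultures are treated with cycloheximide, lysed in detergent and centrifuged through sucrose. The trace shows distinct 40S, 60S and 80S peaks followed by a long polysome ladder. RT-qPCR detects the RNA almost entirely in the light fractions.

Declaring the RNA free would confuse its position after centrifugation with its position in the cell. Ribosomes can remain intact while shedding labile passengers, and the gentle fixation used for translation factors may be far too weak to prevent this.

Keeping cycloheximide present, rock cells for 10 minutes at room temperature in serum-free medium with 2% methanol-free formaldehyde. Add glycine to 100 mM, wash in cold PBS and resuspend in hypotonic detergent buffer. Sonicate on ice with five 10-second microtip bursts at roughly 30% output. This opens the toughened cells and leaves polysomes detectable. Clear, filter and load onto 10–50% sucrose.

The dose matters most, and it comes from limited experience, so run 0, 0.5, 1 and 3% alongside. For each, calculate:

Retention = target signal at 40S and heavier / target signal in all fractions.

Adopt the dose where retention flattens, or the strongest compatible with efficient lysis. Do not retreat merely because peaks spread, since rRNAs still identify them. Fixation can trap bystanders, so include an unrelated small RNA, confirm by an unfixed pull-down and report comigration rather than occupancy.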